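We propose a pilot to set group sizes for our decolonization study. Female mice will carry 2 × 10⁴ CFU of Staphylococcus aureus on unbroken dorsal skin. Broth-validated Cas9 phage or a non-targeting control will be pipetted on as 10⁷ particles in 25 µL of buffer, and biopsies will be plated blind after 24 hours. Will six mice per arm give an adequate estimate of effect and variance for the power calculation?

Before choosing a number, consider whether the pilot will have an effect to estimate. It pairs a slow process inside living cells with a very brief supply of water. When cells dry, their synthesis of new molecules tends to fall, along with any outcome that depends on it.

Your bacteria must build Cas9 and its guide after the DNA arrives, and need hours to die, while the buffer will evaporate in around 15 minutes. Dosing this way can be indistinguishable from the control even at your 500 particles per cell, probably because expression is curtailed. The power calculation would then demand an enormous study, or persuade you to cancel it. More pilot animals would only estimate that negligible effect more precisely.

Please run the pilot with the phage in hydrogel, so that the patch stays moist. Use 10 µL at 10⁹ particles/mL in about 40 µL of sterile, antimicrobial-free gel, checked for compatibility with phage and strain. Formulate the non-targeting arm identically and add gel alone, because moisture can itself alter growth. Record how long sites remain wet. If that falls short of the broth killing time, use more gel in every group. Then size the main study from the difference and scatter in log₁₀ CFU between the two phages in gel.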